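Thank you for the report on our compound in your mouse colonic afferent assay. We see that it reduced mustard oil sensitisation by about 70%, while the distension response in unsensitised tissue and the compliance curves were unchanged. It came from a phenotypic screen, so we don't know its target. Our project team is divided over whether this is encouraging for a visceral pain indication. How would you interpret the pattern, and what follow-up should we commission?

It's cautiously encouraging. Reducing sensitisation while sparing normal sensation is the profile you want, and unchanged compliance argues against simple muscle relaxation. However, mustard oil activates TRPA1, so the compound may just be blocking that trigger. It could also inhibit downstream substance P release or NK1 signalling, which contribute to this sensitisation but little to brief distension responses.

I'd first commission a TRPA1 calcium assay on the mouse and human channels, including a non-electrophilic agonist in case your compound chemically quenches mustard oil. Alongside it, test against a different sensitiser, such as inflammatory soup, dosing both before and after sensitisation.

If it reverses sensitisation broadly, proceed to a concentration-response curve, post-colitis tissue and visceromotor responses in vivo, with exposure measurements and a target panel. If it blocks TRPA1, I'd benchmark it against A-967079 before spending more. If it spares TRPA1, check the peptide possibility with substance P release and NK1 assays, then prolonged, high-pressure distension with aprepitant as a control.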